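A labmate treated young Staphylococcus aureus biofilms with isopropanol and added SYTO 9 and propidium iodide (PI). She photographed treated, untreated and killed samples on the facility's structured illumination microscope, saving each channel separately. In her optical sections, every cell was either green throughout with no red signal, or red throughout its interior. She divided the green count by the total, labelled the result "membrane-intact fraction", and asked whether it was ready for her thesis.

Her calculation is sound. The time to doubt such a count is when nobody can see inside the green cells. SYTO 9 has a second binding site around the cell's edge, from which PI fails to dislodge it. A damaged cell whose nucleic acids have apparently gone can thus show just a green hoop, indistinguishable from a live cell by widefield. With those images, and little PI staining outside cells, one can only say that survival is no higher than the green share and damage no lower than the red. Not all laboratories see this pattern, which is why you should check your own green cells at finer resolution.

Her images already resolve the interiors, and every PI-negative cell is filled. There are no hollow cells to move into the damaged category, and no red coatings to push the count the other way.

She should keep green divided by green plus red, calculate it for each independent biofilm, and report the mean and spread. No correction or further imaging is needed. Her label is also right, because it claims membrane integrity without claiming viability.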